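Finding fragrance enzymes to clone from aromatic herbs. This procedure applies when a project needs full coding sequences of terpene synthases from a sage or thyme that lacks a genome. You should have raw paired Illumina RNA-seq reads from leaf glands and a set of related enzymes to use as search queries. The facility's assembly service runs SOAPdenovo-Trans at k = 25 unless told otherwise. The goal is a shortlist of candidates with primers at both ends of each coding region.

Illumina reads carry miscalled bases and adapter remnants, and assemblers differ in how much cleaning they need. Light trimming slightly benefits Trinity and Trans-ABySS, yet can cost SOAPdenovo-Trans at k = 25 about half its conserved gene recovery and many intact coding regions.

1. Decide on the assembler, since this determines the trim. Request Trinity or Trans-ABySS with light trimming where available.
2. Apply Rcorrector to the raw files. It tends to recover more genes, but trimming is still required.
3. For SOAPdenovo-Trans, always follow Trimmomatic adapter clipping with SLIDINGWINDOW:4:15 MINLEN:30. Keeping only about three quarters of the reads is a fair price for clonable sequences.
4. Request k = 21 and multiple k-mer runs on those filtered reads, with Trinity for comparison, because they may be at least as complete.
5. Check strict against light trimming using BUSCO, complete open reading frames and mapping rate, as the threshold has little testing across species.
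6. Search the best assembly with your queries, and design primers only for complete coding regions, since fragments lack the ends you need.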